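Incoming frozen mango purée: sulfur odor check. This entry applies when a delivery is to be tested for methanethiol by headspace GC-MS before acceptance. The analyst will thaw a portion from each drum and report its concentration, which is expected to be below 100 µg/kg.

1. Hang one thin-film SPME device and one glass-jacketed PDMS stir bar above the purée. Together they measure down to roughly 5 µg/kg, whereas steel-cored HiSorb probes can miss additions of hundreds of µg/kg.
2. Extract in the sealed vial for 150 minutes at 40 °C, because signal and precision are poorer at 30 °C.
3. Run triplicates unspiked and with only methanethiol added, at 10 and 100 µg/kg, since sampler performance varies between laboratories.
4. Report "not detected" only after recovering the spikes, so that a sampling failure cannot pass a drum.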